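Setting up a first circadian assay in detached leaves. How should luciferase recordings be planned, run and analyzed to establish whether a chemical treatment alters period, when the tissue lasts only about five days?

Five days is enough if you entrain the plants beforehand, leaving about four usable cycles. These settings suit Arabidopsis.

1. Grow plants carrying a bright reporter, such as CCA1:LUC, for three to four weeks in 12 hour light/dark cycles at 22 °C.
2. Run a pilot to find doses that leave leaves green.
3. On the last entrainment day, cut leaves of matched age and stand their petioles in half-strength MS agar without sucrose, which can alter period. Spray with 1 to 5 mM luciferin in 0.01% Triton X-100 to deplete accumulated luciferase activity, and cover.
4. At dawn, apply three or four doses and a matched vehicle (0.1% DMSO or less). Use about 12 leaves per group, splitting each plant's leaves across treatments and randomizing positions. Nicotinamide, which lengthens period, is a useful positive control.
5. Image hourly under constant red and blue light at 20 to 50 µmol/m²/s, waiting a few minutes in darkness before exposures for chlorophyll afterglow to fade.
6. Discard the first 24 hours, detrend, and fit identical windows with FFT-NLLS in BioDare2. Report how many leaves exceed a preset relative amplitude error cutoff, commonly 0.6.
7. Compare periods across three independent experiments. A true change moves peaks progressively away from controls, whereas a phase shift gives a constant offset. If rhythms are shallow, a changing waveform may mimic a period change, so check the fitted effect separately against intervals between peaks, troughs, and rising and falling mean crossings. If significant effects oppose each other, report the direction as unresolved.

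If leaves fade too early, use intact seedlings.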